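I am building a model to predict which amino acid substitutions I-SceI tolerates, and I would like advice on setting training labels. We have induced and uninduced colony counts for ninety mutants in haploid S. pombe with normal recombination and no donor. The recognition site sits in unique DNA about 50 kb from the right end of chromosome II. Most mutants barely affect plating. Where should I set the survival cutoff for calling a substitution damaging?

Do not set a cutoff yet, because these counts may contain almost no information about activity. After a break near a dispensable end, the tip is lost and degradation can proceed about 20 kb inward to a repeat. Recombination with another copy, oriented the same way relative to its telomere, provides a new end. Nearly all cells can survive, with no target left to recut. Your model would learn that fully active mutants are damaged.

1. Look for essential genes between the site and the telomere. If there are none, search inward to the first essential gene for shared end repeats, including the DUF999 family.
2. Pilot active and catalytically dead enzymes. During the first hours, run qPCR across the site, normalized to a distant uncut locus. Efficient cutting with normal plating means the existing counts cannot serve as labels.
3. Map several survivors by PCR at intervals extending tens of kilobases inward, and sequence the junctions. The evidence for this rescue is narrow, so confirm it in your strain.
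4. Move the target to an internal position such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Verify that the active enzyme kills there. This change matters most.
5. Retest every mutant. Calculate survival as (induced colonies/uninduced colonies) divided by the same ratio in a no-site strain, correcting for dilution. Lower values mean greater activity.
6. If many mutants kill maximally, shorten or weaken induction. An optimized enzyme can cut most sites within an hour.
7. Set labels from these new values, using the replicate spread of the active and dead controls, and then train the model.

If you cannot move the site, add a distal marker, induce without selecting for it, recover colonies on noninducing medium, and replica-plate. Subtract uninduced loss, confirm losses by PCR to exclude silencing, and validate against direct cutting measurements before using those scores as labels.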